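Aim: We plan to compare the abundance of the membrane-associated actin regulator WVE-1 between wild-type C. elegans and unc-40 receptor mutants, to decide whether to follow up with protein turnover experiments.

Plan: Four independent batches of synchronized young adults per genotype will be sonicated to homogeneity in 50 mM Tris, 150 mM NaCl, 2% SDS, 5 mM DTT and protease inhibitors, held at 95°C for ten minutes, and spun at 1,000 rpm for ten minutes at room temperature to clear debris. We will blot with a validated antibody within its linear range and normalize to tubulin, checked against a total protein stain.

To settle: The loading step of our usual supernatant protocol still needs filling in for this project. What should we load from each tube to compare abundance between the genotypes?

WVE-1 associates with membranes and the actin cytoskeleton, so the main question is whether our spin could discard some of it. That would matter in a mild lysis buffer, because losing UNC-40 might shift WVE-1 between soluble and insoluble pools, and we could mistake a change in location for a change in abundance.

Our conditions make that very unlikely. Sonicating to homogeneity breaks open the cuticle, and 2% SDS with DTT at 95°C dissolves membranes and takes apart both actin filaments and the WAVE complex. WVE-1 should end up in solution wherever it was in the living animal. A spin at 1,000 rpm is also far too gentle to bring down small membrane fragments or protein complexes, and at room temperature the SDS will stay dissolved. We expect any pellet to be mostly cuticle scraps, which we have no reason to think hold appreciable WVE-1. Resuspending them would mainly make pipetting and running the gel less even.

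Heating can aggregate proteins with many transmembrane segments, but WVE-1 is a peripheral protein and has none. Degradation after lysis should be minimal with inhibitors and hot SDS. The mutants could retain more eggs as they age, changing the tissues we are sampling, but harvesting synchronized young adults limits that difference. If tubulin itself differs between genotypes, the total protein stain we have already planned will show it.

We can therefore be confident that the supernatant represents total WVE-1 well enough for this comparison. With four independent batches per genotype and an antibody used within its linear range, a consistent difference would be a reasonable basis for turnover experiments, which would then tell us whether degradation explains it.

We should go ahead with the usual protocol and load the cleared supernatant from each tube in sample buffer, using the same amount of total protein per lane, within the antibody's established linear range.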